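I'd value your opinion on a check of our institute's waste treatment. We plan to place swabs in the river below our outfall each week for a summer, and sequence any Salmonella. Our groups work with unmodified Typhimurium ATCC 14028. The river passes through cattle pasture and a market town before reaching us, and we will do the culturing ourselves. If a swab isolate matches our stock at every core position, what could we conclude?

Less than you would like. You would be treating as your own signature something that many others also hold. When an organism has been distributed that widely, its descendants can turn up far from any particular owner and still be indistinguishable. The explanation may be frequent escapes, each too brief for much evolution, but that hasn't been shown directly.

For you, this means that the isolate could have left your drain, entered the culture at your bench, or washed down from the pasture or town. The lineage does occur in livestock, people and rivers. You could end up rebuilding a sound treatment plant, or dismissing a real river population as a handling slip.

A perfect core match to 14028 shows neither a release from your laboratory nor contamination within it. Add swabs upstream and samples of the effluent itself, and have fresh duplicates cultured by a laboratory that doesn't keep the strain. Independent recovery upstream would support circulation in the catchment, while repeated recovery from effluent would direct attention to your site. Record when your groups handle and discard cultures. Compare whole assemblies too, since newly acquired natural plasmids or prophages favour time outside, although their absence tells you nothing. Until those lines of evidence agree, report the finding with its origin left open.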